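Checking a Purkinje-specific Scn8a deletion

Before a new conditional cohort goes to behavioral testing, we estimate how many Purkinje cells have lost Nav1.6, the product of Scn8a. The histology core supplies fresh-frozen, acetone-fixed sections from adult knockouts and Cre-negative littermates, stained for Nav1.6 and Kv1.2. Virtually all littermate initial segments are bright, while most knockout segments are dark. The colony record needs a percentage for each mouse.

Dark segments arise when channel is absent or when staining fails to reveal it. The latter is a concern with paraformaldehyde or weak antibodies, and calls for restaining with glyoxal fixation and a better antibody. These sections never met paraformaldehyde, and the littermates show that the antibody works well. Score them as supplied.

1. Code the slides, so that expectations do not settle borderline calls.
2. Confirm that both genotypes have Kv1.2-positive pinceaux, because missing landmarks would distort sampling.
3. Mark the segment within each pinceau before viewing Nav1.6. This keeps negative cells in the count and avoids searching through granule layer ankyrin-G.
4. Record 100 × Nav1.6-positive segments / marked segments for each mouse, since the animal is the replicate. Subtract from 100 to obtain the percentage lacking detectable channel.
5. Read the excess of negatives in knockouts as channel loss, which is the expected result of deleting its gene.
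6. Draw no conclusion about current in the remaining positive cells, because staining does not measure function.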